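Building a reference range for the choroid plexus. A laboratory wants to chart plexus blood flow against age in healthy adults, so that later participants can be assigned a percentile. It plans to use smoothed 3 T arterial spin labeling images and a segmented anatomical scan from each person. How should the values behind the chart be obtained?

The chart inherits whatever the perfusion fit counts as tissue. Partial volume correction with only gray and white matter credits signal in cerebrospinal fluid (CSF) spaces to the plexus. Adding CSF lowers estimates beside the ventricles and changes plexus values by about 30% on average.

Bring all three volume fractions, p, into perfusion space, counting plexus as gray matter. At each delay, fit the difference signal by least squares over a 5 × 5 in-plane kernel:

ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF

Quantify perfusion from the gray matter signal, mGM. Do not chart mCSF as blood–CSF exchange, since it peaks much earlier than true CSF signal, probably because it takes up arterial signal.

Then rebuild the age curve without the CSF term. If the conclusion about age changes, keep the term, check the segmentation, match the tissue maps' blur to the images, and report both curves. Their gap reveals neither its cause nor which is more accurate. If the conclusion holds, both fits could still share errors, but publish the three-compartment chart.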